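How much does a positive test promise?

Mice lacking Wnt signals from their blood vessel lining retain some liver cells that stain for the enzyme that activates carbon tetrachloride. Yet a dose can leave them without detectable injury, possibly because those cells activate too little to die.

Likewise, *Pseudomonas* colonies that clear milk agar look able to feed themselves on milk protein. But clearing mainly reveals one secreted enzyme, and growth needs a second. Some mutants clear the agar normally while depending on their neighbours.

Both tests confirm one requirement and leave another unexamined.

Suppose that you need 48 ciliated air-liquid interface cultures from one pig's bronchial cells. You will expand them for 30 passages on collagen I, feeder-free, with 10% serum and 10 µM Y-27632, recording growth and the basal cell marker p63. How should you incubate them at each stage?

Here too, the records stop short of the goal, so they could approve cells that will fail.

| Case | Visible sign | Further requirement |
|---|---|---|
| Liver | Enzyme staining | Possibly, sufficient activation |
| Bacteria | Cleared milk | A second enzyme |
| Airway | Growth and p63 | Surviving differentiation |

The analogy cannot tell you that oxygen matters. For unknown reasons, cells expanded in ambient oxygen look healthy, but by this passage almost always detach within about two weeks at the interface. Lowering oxygen then does not save them.

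Expand at 2% O₂ and 5% CO₂ from isolation, a starting point that rests on limited evidence. Seed inserts at 200,000 cells/cm², then differentiate at ambient oxygen with Y-27632 still present. Before committing all 48, follow pilot inserts for three weeks, measuring electrical resistance and staining for cilia.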